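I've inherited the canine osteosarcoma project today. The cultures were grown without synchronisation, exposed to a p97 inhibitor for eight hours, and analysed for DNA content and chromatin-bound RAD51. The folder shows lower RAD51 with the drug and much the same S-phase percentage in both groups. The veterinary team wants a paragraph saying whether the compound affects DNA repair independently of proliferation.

What would show me that these cells were still proliferating? The S-phase percentage only tells me where they were. If every phase nearly stopped, I'd get the same percentage, and p97 inhibition seems to do that in human lines. I don't know whether dog cells respond alike, so I need to measure movement at our dose.

An EdU pulse at the end would give me synthesis but no distance travelled. The label has to go in first. I'll use 10 µM for 25 minutes, fix a starting dish, wash the rest, and add drug or vehicle. I'll collect at four hours, eight hours, and whenever a pilot says controls finish S phase.

For labelled cells that haven't divided, I'll subtract the G1 peak from their mean DNA signal and divide by the distance between the G1 and G2 peaks. Vehicle should go from about 0.5 towards 1, with labelled daughters eventually appearing in G1.

If treated cells trail behind, I can't call the RAD51 change independent of proliferation. The paragraph will have to wait for that answer.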